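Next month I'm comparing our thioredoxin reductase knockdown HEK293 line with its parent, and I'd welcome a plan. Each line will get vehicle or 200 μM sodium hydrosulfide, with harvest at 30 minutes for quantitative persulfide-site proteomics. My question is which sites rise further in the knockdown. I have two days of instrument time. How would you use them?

The usual approach is to add the salt and treat those dishes as induced, but in ordinary HEK293 cells your pulse leaves almost no sites measurably higher. You could spend both days without a parental response to compare against.

Use the first runs for a pilot in both lines. Include vehicle, your salt, and 200 μM Na₂S₄ for 30 minutes. That polysulfide treatment raises nearly all quantified sites in HEK293 cells, so it tests whether your workflow can see induction. Normalize to the median ratio of non-cysteine input peptides, which preserves a broad shift.

The salt still deserves testing. Your knockdown's response isn't established, and labs' findings conflict for reasons nobody has identified. Several other cell types gain total persulfidation after 1 to 24 hours with sulfide salts.

Should neither donor register, check your reagents, capture and normalization. Should only polysulfide register, try different salt doses and times or a total-signal measurement, though neither is sure to reveal a rise. Spend the remaining instrument time on the salt comparison only once at least one line responds.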